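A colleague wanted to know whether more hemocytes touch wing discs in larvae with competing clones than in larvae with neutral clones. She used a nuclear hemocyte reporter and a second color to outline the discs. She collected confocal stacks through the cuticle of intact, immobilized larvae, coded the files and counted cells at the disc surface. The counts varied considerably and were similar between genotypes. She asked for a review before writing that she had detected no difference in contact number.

The usual approach is to count every hemocyte on the disc, and its flaw is that casual contacts get pooled with recruited cells. That matters when dissected discs are scored for recruitment. Unwashed discs carry a variable loose load, about three or four gentle 10-minute washes can reveal greater retention on competing discs, and rough washing strips both groups. Labs have had mixed results with this, so anyone using that assay should check it with a series of zero to five washes on control and known recruiting discs.

Her images, however, came from intact larvae, and her question concerns total contact. Nothing was dissected or rinsed, so no handling step selected which cells stayed. A loosely touching cell belongs in her count. Her approach is right, and she should finish it in the ordinary way.

1. Confirm that larval age, immobilization and imaging settings were matched, so that the groups are comparable.
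2. Check that each stack covers the same disc region with adequate signal, and apply the same exclusion rule to both genotypes.
3. Keep the files coded and use one definition of contact, inspecting individual slices because projections can make distant cells appear to touch.
4. Count every cell that meets the definition, whether it is round or flattened.
5. Treat each larva as the independent unit, averaging its discs if both were imaged.
6. Plot all the values and report the difference between genotypes with a confidence interval, using an analysis that allows for widely scattered counts.

She can write that she detected no difference in the number of hemocytes touching discs in living larvae at that stage. The interval will show how large a difference remains plausible. No washing series is needed to support that statement.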